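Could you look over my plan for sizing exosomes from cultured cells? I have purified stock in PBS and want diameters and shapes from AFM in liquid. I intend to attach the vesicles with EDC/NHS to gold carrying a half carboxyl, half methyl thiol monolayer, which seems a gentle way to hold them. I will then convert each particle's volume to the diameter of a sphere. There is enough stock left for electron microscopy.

Start with poly-L-lysine/glutaraldehyde on mica instead. Your monolayer can capture fewer vesicles, flatten them more and roughly halve their apparent size. Converting volume to diameter handles flattening, but cannot recover vesicles that burst or never attached.

Cover freshly cleaved mica with 100–200 µL of 0.01% (w/v) poly-L-lysine, then 100–200 µL of 0.2% aqueous glutaraldehyde, then about 15 µL of exosomes. Allow 30 minutes each, rinsing thoroughly with PBS, pH 7.2, after each incubation. Image under PBS within a day in tapping mode, using a cantilever near 0.1 N/m.

Measure height H and half-height width W for about 100 particles. For rounded particles much taller than the tip radius r, use D = W cos θ − 2r(1 − sin θ), where θ is the tip half-angle. The suspension diameter is approximately (D²H)^(1/3).

Evidence for this surface preference is limited, so check against your electron microscopy. If coverage is sparse and large vesicles are missing, try another surface. Report shapes as immobilized, since even this mica leaves H/D near 0.6–0.7.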